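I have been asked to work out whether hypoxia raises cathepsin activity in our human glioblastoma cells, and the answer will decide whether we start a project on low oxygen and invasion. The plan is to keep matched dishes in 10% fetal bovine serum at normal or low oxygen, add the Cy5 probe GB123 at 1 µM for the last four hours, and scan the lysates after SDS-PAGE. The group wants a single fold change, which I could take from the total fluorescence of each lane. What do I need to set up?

What catches my eye is that an always-fluorescent probe is going onto cells grown in serum. GB123 shines whether or not its reactive warhead has found a protease. In glioblastoma cells labeled this way, it gives a strong band near 66 kDa, apparently serum albumin, in addition to cathepsins B and L. Its analog GB125 has a nonreactive amide in place of the warhead and labels that band strongly too. I therefore can't count on SDS to leave only enzyme activity in the lane.

That rules out lane totals. They would inflate the activity in both conditions, and the fold change would mix cathepsin labeling with a signal that needs no warhead. Measuring the right bands is the most important part of this job.

These are my steps.

1. At each oxygen level, I will label one set of dishes with GB123 and a matched set with GB125, both at 1 µM for four hours.
2. I will pretreat a third set with a cathepsin inhibitor before adding GB123.
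3. I will run equal amounts of protein side by side and scan for Cy5.
4. I will exclude any band that is strong with both probes. I expect one near 66 kDa, and seeing it in the control lane will not by itself make me suspect my tubes.
5. I will find the cathepsin B and L bands, which run well below it, and confirm that the inhibitor removes them.
6. For each enzyme separately, I will divide its band intensity under hypoxia by its intensity at normal oxygen.

Would the quenched probe GB119 be easier? It leaves only a weak 66 kDa band, but in cultured cells it labels mainly cathepsin L and little or no B. Our question covers both enzymes, so I am keeping GB123 and giving the group two fold changes, one for each cathepsin.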